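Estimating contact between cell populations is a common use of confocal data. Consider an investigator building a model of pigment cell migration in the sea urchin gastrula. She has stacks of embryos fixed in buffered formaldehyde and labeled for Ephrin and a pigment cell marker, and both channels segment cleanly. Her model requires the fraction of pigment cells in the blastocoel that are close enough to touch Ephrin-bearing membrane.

A count from these stacks would classify reachable cells as out of contact. Ordinary formaldehyde fixation, like methanol, leaves the ectoderm stained but strips away its cytonemes, basal extensions that hold most of the Ephrin and span up to 15 µm.

The count requires new embryos, drained of seawater and fixed for 20 minutes in PEM fixative. A provisional recipe is 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Verify preservation with phalloidin and check that the pigment marker still works. Then score contacts against labeled cytonemes as well as cell bodies.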